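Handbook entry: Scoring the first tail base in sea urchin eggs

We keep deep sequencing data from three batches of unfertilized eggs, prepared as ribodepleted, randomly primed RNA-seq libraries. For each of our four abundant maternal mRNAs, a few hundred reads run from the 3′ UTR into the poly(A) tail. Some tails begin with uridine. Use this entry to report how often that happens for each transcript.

The natural first move is to count bases at the first tail position, and here that is correct. Such counts can greatly overstate uridine when they come from 3′ adapter ligation followed by gene-specific PCR, and they then need confirming with independently prepared libraries. Our libraries were randomly primed and never went through that amplification, so count as usual.

1. Collect reads with enough UTR to map uniquely, because tail sequence alone cannot identify a transcript.
2. Locate the junction against the genome, so that an encoded uridine is not scored as an added one.
3. Divide the number of tails starting with uridine by the number of reads covering the first tail base. Reads that stop within the UTR say nothing about that base.
4. Report both counts and the fraction for each transcript and batch, so that readers can judge precision.
5. Limit the conclusion to the start of the tail, since these fragments do not reliably show its far end or full length.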